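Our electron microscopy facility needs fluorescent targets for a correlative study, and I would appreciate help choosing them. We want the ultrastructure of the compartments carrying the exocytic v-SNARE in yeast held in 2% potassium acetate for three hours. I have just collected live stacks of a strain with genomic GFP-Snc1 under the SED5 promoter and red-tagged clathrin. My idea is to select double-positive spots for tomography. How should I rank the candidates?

That selection rule would leave you with few targets, and they could be unrepresentative. Acetate starvation releases clathrin from the Golgi, and modestly expressed Snc1 forms visible spots in only a few percent of cells at most. The compartments persist, but you need different labels to find them.

First, integrate a single GFP at the N-terminus of SNC2, driven by the SED5 promoter. This paralog keeps a strong signal on the reorganized trans-Golgi network. Next, add three mCherry copies to the C-terminus of Drs2, a transmembrane resident that cannot dissociate as a coat does.

Before booking tomography, examine live cells during growth, soon after transfer and at three hours. Tally cells with foci for each label, then verify that the labels coincide, which so far is inferred from their shared overlap with Tlg2. Whole-cell stacks every ten seconds or so will show how stable the pairing is.

Prioritize large double-positive foci, expecting only one or two in a typical late cell. Sample smaller Snc2-only structures separately, so that your reconstructions cover those carriers too.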